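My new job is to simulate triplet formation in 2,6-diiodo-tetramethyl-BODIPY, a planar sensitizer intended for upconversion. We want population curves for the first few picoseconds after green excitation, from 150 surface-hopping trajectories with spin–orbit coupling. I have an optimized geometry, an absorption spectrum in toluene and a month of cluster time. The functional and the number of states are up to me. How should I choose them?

The only reference on my desk describes how population gets in, while the question concerns how it gets out. Whenever those involve different kinds of state, a model can be tuned perfectly to the first and be badly wrong about the second. Nor can I dismiss states for being far away, since their admixture depends on the square of coupling divided by gap.

Large coupling in this dye needs a change between perpendicular p orbitals on one iodine. The low ππ* states don't offer that among themselves, and manage a few cm⁻¹. Excitations from iodine's in-plane lone pair do, and can reach 1,000 cm⁻¹. These nπ* states have charge-transfer character, which functionals with little exact exchange overstabilize. Fitting the spectrum would steer me to B3LYP, which drops them by over 1 eV, and my curves would rest on inflated mixing.

So the functional has to earn its place on the high iodine states. I'll run ADC(2) for about ten singlets and ten triplets, extending until I see each iodine's nπ* states and the lowest C–I σ* excitations. Candidates get the same triple-zeta basis and pseudopotential, and I'll pair states by orbital character. Any that badly underestimates either group is out. M06-2X or Tamm–Dancoff BHLYP should survive, and I'll tolerate an S1 that is 0.4 eV high. For the dynamics I'll budget six excited singlets and ten triplets, then adjust to cover every strongly coupled state in my table.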